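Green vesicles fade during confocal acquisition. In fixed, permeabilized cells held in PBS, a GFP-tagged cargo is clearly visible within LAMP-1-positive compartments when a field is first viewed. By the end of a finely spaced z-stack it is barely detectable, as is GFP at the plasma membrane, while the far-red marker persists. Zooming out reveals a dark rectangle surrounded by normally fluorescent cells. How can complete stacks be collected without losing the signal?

Mount the cells in antifade and reduce the light dose per stack. The dark rectangle is the signature of photobleaching: every optical section also illuminates the planes above and below it, and PBS offers no protection.

I would make these changes, in this order:

- Replace the PBS with a GFP-compatible mountant such as ProLong Diamond, and let it cure for about 24 hours. Choose a nonsetting one such as SlowFade Diamond if 3D shape matters, since curing can flatten cells.

- Cut the 488 nm power to about a quarter of its present value as a starting point. Use the most sensitive detector available and collect roughly 500 to 550 nm.

- Take fewer sections. With a 1.4 NA objective, steps of about 0.3 µm usually suffice for assigning cargo to compartments. Reserve 0.15 to 0.2 µm for deconvolution, and skip empty planes.

- Start with 80 to 100 nm pixels, a dwell time near 1 µs and no more than two averages. Opening the pinhole to 1.2 to 1.5 Airy units gains signal at a modest cost in sectioning.

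- Find cells and set stack limits in far-red. Acquire both channels at each plane, and always use fresh fields, since the bleached ones will not usefully recover.

To test the settings, collect the same stack twice and compare the total background-subtracted GFP intensity. A loss below about 10% is a reasonable target. Keep those settings for all samples, and do not rely on software bleach correction, which cannot restore vesicles lost in the noise.

If GFP still fades, stain with anti-GFP and an Alexa Fluor 488 secondary, or with a dye-labelled GFP nanobody. Your cells are already permeabilized, so this is an easy way to get a brighter, more stable signal. Choose a primary from a different host species than the LAMP-1 antibody. A spinning disk confocal is another good option, as it usually bleaches much less.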